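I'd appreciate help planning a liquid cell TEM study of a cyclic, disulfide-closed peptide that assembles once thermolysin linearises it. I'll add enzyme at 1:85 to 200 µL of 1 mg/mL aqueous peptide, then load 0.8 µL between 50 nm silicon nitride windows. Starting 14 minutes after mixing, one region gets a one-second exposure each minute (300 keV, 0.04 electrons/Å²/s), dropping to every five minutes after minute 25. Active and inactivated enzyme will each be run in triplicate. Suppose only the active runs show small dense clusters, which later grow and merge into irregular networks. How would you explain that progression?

Let's follow the peptide from the tube to the image. We start with soluble rings, and thermolysin opens them into chains that can assemble. Enzyme and substrate enter the cell together, so cleavage continues after loading. By minute 14 we may already have product and small nuclei, which means our first visible cluster marks a detection threshold and may come well after assembly begins.

Next the peptide meets the windows. In such a thin layer, some will adsorb to silicon nitride, and we will preferentially see clusters that stick, while mobile ones blur during a one-second exposure. That can affect the apparent rates and flatten the networks, but the inactive runs have the same surfaces and show nothing, so adsorption alone cannot explain the result.

Then we add electrons, and radiolysis could break disulfides or crosslink peptide. Each frame delivers 0.04 electrons/Å², giving about 0.5 by minute 25 and 0.8 by an hour. That is very low for liquid cell imaging, although it still generates radicals. Crucially, the inactive runs contain the same peptide and disulfide and receive the same dose. For the beam to be the main cause, it would have to aggregate only the cleaved peptide, which we already know assembles unaided. That is unlikely, and a final look at a previously unexposed region would check it cheaply, since networks should be there too.

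We can therefore explain the progression as enzyme-triggered assembly. Cleavage releases the ring constraint, linear peptide accumulates until it nucleates, and the clusters appear dense because they concentrate material in the beam path. They grow by taking up newly cleaved peptide, then touch and join into irregular networks. We should treat the exact timing and shapes as those of a confined film, and at this dose we should not expect to resolve the molecular packing within them.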